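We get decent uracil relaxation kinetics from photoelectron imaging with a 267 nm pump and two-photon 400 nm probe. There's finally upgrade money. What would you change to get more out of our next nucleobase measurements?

I'd spend it on a single-photon vacuum ultraviolet probe. Two 400 nm photons supply only 6.2 eV against uracil's ionization energy of about 9.3 eV, so relaxing molecules can slip out of view while still excited. Your kinetics may partly measure that loss, and intermediate resonances can complicate the spectra.

My priorities would be these:

1. Generate 133 nm (9.3 eV) by tripling 400 nm in argon, allowing a few hundred microjoules of drive. This should reach the low-lying dark singlets and triplets, though expect some probe-only background. Budget for an evacuated beamline and dichroic separation. Four-wave mixing to 160 nm (7.75 eV) is better for low background across the nucleobases, but sees less of the relaxation.
2. Add a tunable pump covering roughly 240 to 290 nm, compressed below 50 fs, to test for barriers and resolve the earliest decay. This is also my choice if the budget won't cover a beamline.
3. Improve the source with a stable, inert-lined oven, or laser desorption if guanine is next, since it decomposes readily.

If ground-state recovery is the main goal, choose monochromatized high harmonics near 20 eV instead, accepting more cost and background.

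Before ordering, calculate the energy each relaxed singlet and triplet needs to reach the cation state with the same orbital hole. Ionization tends to leave that hole in place, so a state with a deeper hole can need a bluer probe. Also check that your imaging optics can collect the faster electrons. Keep the 400 nm line too, because running uracil with both probes will show which lifetimes were limited by detection.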